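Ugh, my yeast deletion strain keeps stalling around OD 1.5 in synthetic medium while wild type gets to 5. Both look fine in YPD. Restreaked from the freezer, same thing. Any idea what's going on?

My best bet is that the mutant runs out of a nutrient that YPD supplies generously. A repeatable plateau often means an auxotrophic supplement is exhausted or poorly imported, so compare its markers with your wild type's, especially leucine, lysine, histidine, methionine and uracil. The deletion could also create a new requirement, such as extra inositol, another vitamin or a metal.

Next comes acid sensitivity, because synthetic medium is barely buffered and can fall below pH 3. A respiratory defect is less likely, since 2% glucose should support more growth than that by fermentation alone.

The quickest test is to split a stalled culture. Give separate tubes another dose of amino acids and bases, fresh yeast nitrogen base, 50 mM MES at pH 6, more glucose or just water, then read the OD next morning. If a mixture restarts growth, test its components and supply the limiting one at two to four times normal. If MES works, buffer routinely. If only glucose helps, check growth on glycerol. Start fresh cultures with the same additions too, since stalled cells may not recover.

If nothing helps, test an independent deletion or restore the gene on a plasmid to exclude a second mutation. Meanwhile, harvest both strains at OD 0.5 or below so you aren't comparing starving cells with growing ones.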